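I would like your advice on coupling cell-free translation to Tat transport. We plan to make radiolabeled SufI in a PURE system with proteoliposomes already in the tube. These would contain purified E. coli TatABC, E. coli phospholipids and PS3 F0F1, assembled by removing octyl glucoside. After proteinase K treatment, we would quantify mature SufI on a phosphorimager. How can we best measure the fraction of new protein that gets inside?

Get purified MPIase before making the vesicles. Proteoliposomes prepared this way are short of that glycolipid and are essentially inactive, whether the substrate is added ready-made or translated beside them. Supplying it brings transport up to about the low level of inverted membrane vesicles.

Combine four parts proteoliposomes with one part liposomes containing MPIase and diacylglycerol, loaded so that each ends up at 5% of final phospholipid. Put the mixture through three cycles of freezing, thawing and sonication, and extrude through 0.4 µm pores. Fuse another portion with liposomes carrying only diacylglycerol, which will stay inactive as your negative control.

Translate SufI with the vesicles present, keeping ATP regenerated for the F0F1. Save an undigested aliquot, and treat the rest with 0.5 mg/mL proteinase K at 25°C for 20 minutes. Run twin-lysine, protonophore and no-TatABC reactions too, and digest one sample in detergent.

Change your imaging plan as well, since SufI can enter without losing its signal peptide. Box both protected precursor and mature bands, subtract the no-TatABC background, and divide by the SufI signal in an equivalent undigested volume.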